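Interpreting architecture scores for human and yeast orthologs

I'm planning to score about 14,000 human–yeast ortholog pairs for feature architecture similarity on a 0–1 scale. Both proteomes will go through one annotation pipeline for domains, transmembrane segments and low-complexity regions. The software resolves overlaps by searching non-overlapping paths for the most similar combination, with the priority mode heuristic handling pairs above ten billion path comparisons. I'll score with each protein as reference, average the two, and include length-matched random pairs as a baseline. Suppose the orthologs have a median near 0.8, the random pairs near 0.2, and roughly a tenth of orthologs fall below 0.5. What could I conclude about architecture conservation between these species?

An architecture score measures how well one protein's annotated features are matched in another. Averaging both directions lets a gain or loss in either species count, and the shared pipeline removes differences between annotation methods. The priority heuristic can miss the best path and understate similarity, but it applies only to exceptionally feature-rich pairs. It could misplace some of those in the low tail, with little effect on a median of 14,000.

You could therefore conclude that feature architecture is broadly conserved between human and yeast orthologs. A median of 0.8 against 0.2 shows far more similarity than protein length and commonplace features produce by chance, despite roughly a billion years of separation.

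The roughly 1,400 pairs below 0.5 form a minority with substantially different annotated architectures. They are your candidates for domain gain or loss, altered membrane topology or changed low-complexity content, and comparing their feature maps will show which differences lower each score. Conservation is the rule among these orthologs, with about one pair in ten diverging markedly.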